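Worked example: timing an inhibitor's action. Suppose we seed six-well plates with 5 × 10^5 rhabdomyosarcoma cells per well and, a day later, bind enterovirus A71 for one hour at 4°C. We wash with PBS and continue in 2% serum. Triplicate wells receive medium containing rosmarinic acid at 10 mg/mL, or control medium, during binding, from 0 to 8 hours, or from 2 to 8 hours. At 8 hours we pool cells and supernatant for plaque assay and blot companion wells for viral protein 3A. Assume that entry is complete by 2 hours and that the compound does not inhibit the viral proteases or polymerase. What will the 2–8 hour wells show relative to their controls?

I'll follow the virus first. By 2 hours it is inside, so a pure entry inhibitor would leave 3A and progeny unchanged, provided the cells stay healthy for six more hours.

But rosmarinic acid is about 360 g/mol, making 10 mg/mL roughly 28 mM. Cells might tolerate a few hundred micromolar, but this is about a hundred times higher. That much acid rivals the medium's bicarbonate, and its catechols oxidise to peroxide and protein-reactive quinones, with little protection from 2% serum. I expect serious injury even if the pH is corrected.

Injured cells will make less viral protein and RNA, and detached cells may be lost before blotting. Pooling cells and supernatant recovers both retained and released virus, but also carries compound into the plaque assay. A hundredfold dilution still contains 280 µM, which could hinder attachment, although this fades at higher dilutions.

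I therefore expect markedly lower titres and weak or absent 3A in the 2–8 hour wells, mainly through host toxicity, which would not demonstrate a specific post-entry action. I would check whether 10 mg/mL was meant as the stock, then repeat near 0.1 mg/mL with matched pH and uninfected viability controls. At a tolerated dose, these wells should resemble their controls.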